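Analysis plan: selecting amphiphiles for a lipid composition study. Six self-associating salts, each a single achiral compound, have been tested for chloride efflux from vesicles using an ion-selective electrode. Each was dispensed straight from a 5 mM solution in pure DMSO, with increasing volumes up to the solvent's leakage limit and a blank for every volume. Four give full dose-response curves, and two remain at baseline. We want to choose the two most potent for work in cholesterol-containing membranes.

Selection will proceed from the existing data. Baseline responses would warrant retesting had the stocks been aqueous, since plain water can conceal transport that appears with DMSO delivery. Here every salt came directly from DMSO, so that concern does not apply. We will subtract the corresponding blanks, fit efflux at 270 seconds to the Hill equation, and advance the two compounds needing the lowest doses for 50% efflux. The two nonresponders will be listed as inactive over the tested range, and the results table will specify the stock solvent and concentration.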